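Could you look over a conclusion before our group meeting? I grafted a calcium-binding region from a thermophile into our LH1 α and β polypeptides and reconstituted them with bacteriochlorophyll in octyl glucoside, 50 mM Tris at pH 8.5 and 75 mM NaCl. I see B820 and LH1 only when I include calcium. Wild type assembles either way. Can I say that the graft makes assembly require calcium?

Repeat the experiment without the NaCl first. Ionic strength is I = ½Σcz², summed over each ion's molarity c and charge z, and yours is about 0.09 M. A marginally stable chimera can lose all detectable calcium-free assembly by 0.06 M. Wild type tolerates salt, so its success cannot vouch for your buffer.

Dissolve 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, giving about 0.015 M ionic strength. Do not back-titrate, since that adds ions. Combine your matched pair with pigment, then dilute the detergent from 0.9% through 0.75% to about 0.64%, scanning for the best B820. Divide this into portions with no addition, 5 mM CaCl₂, or 15 mM NaCl to match the calcium salt's ionic strength. Chill to 4 °C and compare the complexes with free pigment.

If assembly appears without calcium, say that calcium enhances it, and give the fold change and ionic strength. Otherwise, say that none was detected under those conditions. Evidence for the salt limit is thin, so add NaCl back gradually to find your own.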